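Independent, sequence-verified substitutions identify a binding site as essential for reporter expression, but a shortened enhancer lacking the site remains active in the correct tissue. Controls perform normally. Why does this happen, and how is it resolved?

Shortening the enhancer may also have removed a repressor that the site is needed to overcome. Alternatively, every substitution may disrupt a local protein complex that then disables the whole enhancer, whereas removing the region lets the remainder work. How often that happens is unknown.

Two other explanations are worth considering:

- Truncation may have moved the remaining activators closer to the promoter or each other, making the site dispensable.
- The new junction may have created a replacement binding site. Scan it for motifs and rebuild it with a different linker.

To check these two, replace the removed DNA with neutral sequence of equal length, ideally trying two spacers. If they go silent, suspect spacing or the junction.

To test local disruption, invert roughly 50 to 80 bp around the site in the full enhancer, with and without a substitution. Expression from both supports disruption. Confirm with different breakpoints.

Before dismissing activating input, especially if inversion doesn't rescue, mutate neighbouring sites or blocks across the removed region, alone and with the original substitution. Increased or restored expression suggests a repressor.

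Compare everything with the full-length wild type, the site mutant and the short enhancer, using the same promoter and integration site where applicable. Measure levels as well as pattern, because correct tissue staining can hide a large drop in strength. Edit the endogenous locus to learn whether the gene itself needs the region, since sequence dispensable in a reporter can still matter at long range.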